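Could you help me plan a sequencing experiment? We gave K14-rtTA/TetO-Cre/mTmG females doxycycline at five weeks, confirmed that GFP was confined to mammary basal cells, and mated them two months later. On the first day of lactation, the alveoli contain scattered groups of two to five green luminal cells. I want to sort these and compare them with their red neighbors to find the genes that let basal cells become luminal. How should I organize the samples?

First collect never-induced littermates carrying all three transgenes on day one of their first lactation. This driver can leak in luminal cells during pregnancy, despite clean virgin glands and a long washout, so you would probably be sequencing ordinary luminal cells. Evidence for the leak is limited, so measure it in your colony. Count green luminal clones per epithelial area in each mouse, then subtract the never-induced mean from the induced mean. Sequence only if a clear excess remains and you can exclude rare luminal labeling during the pulse.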